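How can an implant vanish after it has been removed from the animal? Thin slices of silica aerogel survive embedding and cutting, then detach from ordinary adhesive slides during staining, possibly because their porous faces offer little contact. The empty space can be scored as degradation.

Enzymes can make a similar exit. Bound to zeolite by a peptide and only lightly crosslinked, they tolerate washing but leach into a releasing solution. Unless that liquid is assayed, the loss resembles inactivation. One failure is mechanical and the other molecular, but both show that attachment during preparation is no proof of attachment during use.

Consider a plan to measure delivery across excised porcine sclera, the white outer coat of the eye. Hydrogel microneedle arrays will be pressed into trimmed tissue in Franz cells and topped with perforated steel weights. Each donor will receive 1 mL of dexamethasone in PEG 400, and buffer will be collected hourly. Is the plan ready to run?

The array corresponds to the slice or enzyme, the sclera to its support, and donor filling to the untested exposure. In skin, a loose permeable weight can let needles escape before tissue water swells them. Since PEG 400 scarcely swells the gel, those replicates deliver nothing. The same should be suspected in sclera, where it would exaggerate the tissue's resistance to the drug.

The plan therefore needs firmer mounting and a pilot. Surround the array with a thin spacer, starting at 0.5 mm and adjusting for backing thickness and swelling. Press for 30 seconds, cover with a rigid open grid, and clamp the stack before filling the donor. Run a few cells for the full duration. If retention is adequate, the needles should be swollen and still embedded at dismantling.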